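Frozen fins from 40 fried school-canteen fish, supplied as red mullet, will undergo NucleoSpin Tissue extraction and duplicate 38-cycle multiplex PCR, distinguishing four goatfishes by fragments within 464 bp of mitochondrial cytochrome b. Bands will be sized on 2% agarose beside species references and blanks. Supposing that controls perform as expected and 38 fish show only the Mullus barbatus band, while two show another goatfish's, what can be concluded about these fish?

Frying fragments DNA, so the first consideration is whether damage could have changed the identifications. Targets of 464 bp or less are generally recoverable from cooked fish, and mitochondrial DNA is present in many copies per cell. Severe damage would cause weak or missing bands, rather than convert one species' band into another's. Here, all 40 fish give a diagnostic product. Transfer between fish in the pan would be expected to add a second band to the fish's own, yet each shows only one species' band. Clean blanks and correctly sized references further support reading the gel directly.

We can therefore identify 38 of the 40 fish (95%) as Mullus barbatus and two (5%) as the other goatfish whose reference band they match. If the supply was specified as M. barbatus, those two are substitutions, although the test cannot say whether they were deliberate. The sampled fish are predominantly M. barbatus, with a small admixture of another goatfish.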